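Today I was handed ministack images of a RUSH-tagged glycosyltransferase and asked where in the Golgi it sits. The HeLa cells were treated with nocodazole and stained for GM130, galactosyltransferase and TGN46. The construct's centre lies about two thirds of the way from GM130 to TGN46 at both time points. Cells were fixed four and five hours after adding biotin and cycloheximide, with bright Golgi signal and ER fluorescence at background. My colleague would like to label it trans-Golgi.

An intermediate position can mislead when cargo is still arriving from the ER. Around 25 to 40 minutes after release, a fresh cis pool and an older pool in the trans-Golgi network can average to a place that holds little cargo. That is when I would want a longer chase, electron microscopy and a furin cleavage test before saying anything about bypass.

These cells, though, were fixed hours after release, with synthesis blocked and the ER empty. There is no reservoir feeding the cis face, and the position is the same an hour later. I can do the ordinary localisation.

First, I will select isolated, unsaturated ministacks in which GM130 and TGN46 are clearly separated. I will subtract background and correct the chromatic shift between channels.

Second, I will calculate each channel's intensity-weighted centre. I will project the construct's displacement from GM130 onto the GM130-to-TGN46 axis and divide by the distance between those markers, which places them at 0 and 1.

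Third, I will do the same for galactosyltransferase, so that the trans reference comes from the same stacks. I will look over the individual profiles as part of normal image quality control.

Fourth, I will summarise the positions by cell and time point, giving the spread and the numbers of stacks and cells. Labs do not always agree on such localisations, and a result in one cell line may not hold in another, so I will check against our own marker instead of borrowing a published coordinate.

If the construct matches galactosyltransferase, I will approve the trans-Golgi label and put the chase conditions in the legend. The images already in hand are enough for this question.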